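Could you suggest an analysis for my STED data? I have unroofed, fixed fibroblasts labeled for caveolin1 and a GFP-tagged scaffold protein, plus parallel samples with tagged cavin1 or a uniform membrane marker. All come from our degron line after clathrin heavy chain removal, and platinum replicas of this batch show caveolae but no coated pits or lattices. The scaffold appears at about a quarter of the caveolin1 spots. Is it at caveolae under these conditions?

Your two channels are enough for this question. Modest overlap is ambiguous when caveolae lie beside clathrin-coated structures, because protein on a clathrin rim can blur into a caveola and still beat the standard controls. That situation calls for clathrin as a third color. Your membranes have no coated pits or lattices to supply such signal, so use the ordinary analysis.

1. Outline the intact membrane sheets, leaving out torn edges and folds. Measure background and set one thresholding rule for all samples.
2. Detect caveolin1 spots without looking at the scaffold channel.
3. Count a spot as positive if it has above-background scaffold signal within about 75 nm of its center. Divide positive spots by total spots to get the occupancy for each cell.
4. Repeatedly randomize the scaffold positions within each outline and recalculate occupancy to estimate chance overlap.
5. Score the parallel samples identically. Cavin1 should mark most caveolae, while the uniform marker shows what simply being in the membrane contributes.
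6. Align and average about 100 caveolae, and compare the radial profiles of the scaffold and caveolin1. Look through the individual positive spots too, since the empty three quarters will weaken the average.
7. Call the scaffold caveolar if it follows the caveolin1 spots and consistently exceeds both the randomized and membrane controls. Confirm with an antibody against the endogenous protein.

If those checks hold, report that the scaffold occupies a subset of caveolae on the bottom membranes of these fixed, depleted cells. Avoid assigning it to the neck or bulb, which STED cannot reliably distinguish. Caveolin1 also marks flat caveolae and some non-caveolar patches, so a statement about shape would need correlated electron microscopy. Finally, an unlabeled caveola may still have had brief or weak binding that was lost during unroofing.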